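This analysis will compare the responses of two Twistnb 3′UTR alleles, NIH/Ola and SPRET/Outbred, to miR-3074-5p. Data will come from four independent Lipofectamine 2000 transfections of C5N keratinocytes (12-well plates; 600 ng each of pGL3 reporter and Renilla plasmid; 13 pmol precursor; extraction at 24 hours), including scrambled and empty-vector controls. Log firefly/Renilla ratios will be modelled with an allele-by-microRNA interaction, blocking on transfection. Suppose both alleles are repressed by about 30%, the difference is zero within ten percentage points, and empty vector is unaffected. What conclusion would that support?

Repression relative to scrambled, with no change in empty vector, will be attributed to the inserted 3′UTRs. The interaction term then tests whether the alleles respond differently. Its interval excludes a gap larger than ten percentage points, about a third of the shared effect, so the result would be informative about similarity.

An unsuitable dose or harvest time would be a serious explanation for that similarity if neither reporter responded, or if both were driven down to background. A 30% reduction shows that the precursor is active by 24 hours, while the remaining 70% of signal leaves ample room to detect stronger repression. An allele that had lost its site, or gained a substantially more effective one, should therefore separate from the other under these shared conditions.

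We will conclude that miR-3074-5p represses the NIH/Ola and SPRET/Outbred Twistnb 3′UTR reporters similarly, by about 30%, and that their sequence differences alter this response by no more than about ten percentage points in this assay.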